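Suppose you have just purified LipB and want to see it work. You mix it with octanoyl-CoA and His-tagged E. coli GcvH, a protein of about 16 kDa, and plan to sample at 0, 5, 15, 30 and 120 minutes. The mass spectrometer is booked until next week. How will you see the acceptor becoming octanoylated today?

Stop each sample in SDS loading buffer, at 1× final, and run ordinary 12% SDS-PAGE. Your product is the band below apo-GcvH. Yes, below! You might object that 126 Da is under 1% of the mass and should give an invisible step upward. But small acidic proteins bind SDS poorly, so mass is a bad guide to their migration. This one visibly speeds up when octanoylated, for reasons still unproven, and separates better than on a 12% native gel. Assign the bands with apo and no-enzyme lanes, then watch the lower one grow.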